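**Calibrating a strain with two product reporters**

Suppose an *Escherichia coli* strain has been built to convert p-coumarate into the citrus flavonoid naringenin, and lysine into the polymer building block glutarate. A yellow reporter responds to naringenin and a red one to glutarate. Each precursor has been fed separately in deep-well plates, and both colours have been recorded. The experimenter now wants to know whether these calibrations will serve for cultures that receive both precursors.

Separate feeds cannot settle the question. A substrate may have no route to a ligand, and leave its sensor dark, while still changing how cells take up or process the true precursor. Such an influence appears only when both are present.

In *Corynebacterium glutamicum* ΔcatB, for instance, as little as 0.1 mM quinate increases the muconate signal from benzoate without being converted to muconate. Removing QsuB, which diverts quinate carbon to protocatechuate, eliminates the increase. The evidence is limited to fluorescence for that pair and host in rich medium. The *E. coli* strain could show enhancement, suppression or neither.

Begin by titrating each precursor in the strain carrying both reporters, since combining sensors can reduce their dynamic ranges. Select doses that leave room for the signal to rise and do not impair growth.

Next comes the decisive experiment. Grow independent cultures with no supplement, p-coumarate (A), lysine (B) and the two together. Record both colours by flow cytometry so that density is not mistaken for brightness. For the yellow channel, use mean fluorescence to calculate:

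E = (F_AB − F_B)/(F_A − F_none)

Exchange A and B for the red channel. A value of 1, within the variation among biological replicates, supports independence at those doses. Higher values indicate amplification, and lower values indicate suppression.

If there is an interaction, titrate the co-substrate downward, without assuming that a trace is harmless. Repeat with only the affected sensor to learn whether the second reporter is required. Then look for an enzyme linking the pathways, even one whose product cannot become the ligand. Delete its gene and run the four conditions again. A return to E = 1 implicates that enzyme.

Finally, recalibrate both sensors, because a deletion can redirect carbon toward the other ligand. Measure the products by HPLC or LC-MS before calling any brighter culture more productive.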